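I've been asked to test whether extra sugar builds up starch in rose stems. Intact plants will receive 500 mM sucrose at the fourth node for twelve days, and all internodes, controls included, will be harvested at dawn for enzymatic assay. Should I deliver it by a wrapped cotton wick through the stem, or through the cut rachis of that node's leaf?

Daily swings in starch come to mind first, but a common harvest time deals with them. What holds my attention is the prospect of something syrupy creeping along fibers for nearly two weeks. A thin film can dry enough to drop its solute, and then the reservoir's concentration no longer tells me what arrives.

If my sucrose stays on the cotton, the internode gets less to store, and I could underestimate its capacity to make starch. I can't count on the wrapping. On roses, protected wicks still grow crystals at 300 mM and above, presumably because some water escapes. Dropping to 200 mM would suit the wick, but would abandon the large supply I'm meant to test.

So I'll use the rachis at the full 171 g/L. I'll leave only the two innermost leaflets, put the cut end straight into a filled 1.5 mL tube, and keep it topped up. After a week I'll trim 0.5 cm and resubmerge it immediately.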